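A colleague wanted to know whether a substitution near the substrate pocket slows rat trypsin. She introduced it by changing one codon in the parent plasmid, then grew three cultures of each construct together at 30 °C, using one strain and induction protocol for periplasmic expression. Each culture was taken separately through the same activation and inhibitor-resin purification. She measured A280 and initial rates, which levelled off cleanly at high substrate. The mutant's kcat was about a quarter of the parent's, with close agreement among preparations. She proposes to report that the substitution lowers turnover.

Her conclusion is sound, and she can finish the analysis in the ordinary way.

Comparisons of proteases that fold with difficulty become doubtful when the proteins come from differently coded genes or are expressed at different temperatures. Those differences can move apparent kcat severalfold without any change in amino acid sequence, even after purification on an inhibitor resin. Here, however, the plasmids differ at a single codon and the cultures were grown and processed alike. The substitution is the only systematic difference, so there is no gene to rebuild.

She should complete the work as follows.

1. Convert each A280 reading to a molar concentration with the appropriate extinction coefficient, and express the blank-corrected initial rates as product concentration per second.
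2. Fit v = Vmax[S]/(Km + [S]) separately for each of the six preparations, and inspect the residuals. Her curves reach a plateau and do not turn down, so they need no substrate inhibition term.
3. Divide each Vmax by the enzyme concentration in the assay to obtain kcat, then calculate kcat/Km. If a titrant is available, use the active-site concentration and give the active fraction too. Otherwise, state that the constants are based on total protein.
4. Report the mean and standard deviation across the three preparations of each protein. That spread is the proper yardstick, because the error of a single fit leaves out variation between batches.
5. Give the ratio of mutant to parent with its uncertainty, and describe the shared plasmid background and growth conditions in the methods.

A fourfold drop lies well outside the close agreement of her preparations, and she can attribute it to the substitution. Titration would refine the interpretation by showing whether the substitution also changes the share of working molecules. The comparison itself is fair and ready to write up.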